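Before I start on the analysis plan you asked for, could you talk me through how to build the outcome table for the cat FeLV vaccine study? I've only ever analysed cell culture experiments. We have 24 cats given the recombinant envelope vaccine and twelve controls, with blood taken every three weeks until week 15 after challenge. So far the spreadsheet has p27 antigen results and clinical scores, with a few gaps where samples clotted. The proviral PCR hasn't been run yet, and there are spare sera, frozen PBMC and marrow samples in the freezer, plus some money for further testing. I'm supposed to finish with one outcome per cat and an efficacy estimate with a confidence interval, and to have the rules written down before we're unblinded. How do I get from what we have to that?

Make persistent p27 antigenaemia your primary yes/no outcome, then add a secondary infection category, because p27-negative cats can still be infected. Use one row per cat, with columns for each bleed's results, marrow PCR, serology and final outcome. Analyse clinical scores separately.

Write the rules first. Unless your protocol or regulator specifies otherwise, I'd define persistence as at least three consecutive positive bleeds continuing through week 15. Leave clotted samples as missing, but try the spare sera, since p27 assays generally accept serum. Call a cat unresolved if a gap could change its outcome or it turns positive too late, and rebleed it if possible.

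Spend the money on proviral qPCR of PBMC, ideally weeks 3, 6 and 15, plus marrow. Use an exogenous FeLV-specific U3 assay, because cats carry endogenous FeLV, and include a host gene control. Then test paired pre-challenge and final sera for antibody to something absent from the vaccine, such as Gag. Antibody to p15E is only useful if your construct lacks that part of envelope.

Persistently antigenaemic cats are progressive. Those ending p27-negative with provirus or earlier confirmed antigenaemia are regressive. Those with seroconversion alone are presumed abortive, and those negative throughout have no detected infection.

Efficacy is one minus the risk in vaccinees divided by the risk in controls. For example, 4/24 versus 10/12 gives 80%, with a 95% interval of roughly 50 to 92%. Use a Koopman score interval, which copes with zero vaccine failures. In R, riskscoreci in PropCIs gives score limits for the ratio, which you subtract from one. Prespecify best-case and worst-case analyses for unresolved cats, and the control infection rate needed for a valid challenge, commonly 80% persistently antigenaemic.

Finally, have a colleague classify the cats independently, reconcile differences, and date and lock the table before unblinding.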